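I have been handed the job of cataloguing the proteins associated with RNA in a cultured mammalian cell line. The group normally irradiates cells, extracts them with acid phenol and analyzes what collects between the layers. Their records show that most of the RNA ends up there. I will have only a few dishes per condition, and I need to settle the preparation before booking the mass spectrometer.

Those RNA records do not tell me what I need to know. A transcript can reach the interphase on a handful of crosslinks while most of its proteins wash away. That is probably why 254 nm light yields so little protein, and with a few dishes I cannot afford the loss.

Gentle formaldehyde treatment should give me considerably more. I will incubate the cells for 10 minutes at room temperature in PBS containing 0.1% formaldehyde, followed by 5 minutes in 125 mM glycine. After three rounds of TRIzol and chloroform, I will precipitate the interphase, dissolve and heat it, and digest the RNA. A last separation will move the freed proteins into the organic layer.

My worry is specificity, since the support comes from a small marker panel in HEK293T cells. I will first blot equal fractions of fixed, irradiated, uncrosslinked and no-RNase preparations. SRSF1 should appear only after digestion, and actin and histone H3 should be absent.

Some hits may be partners of binders, so any claim of direct contact must wait for a UV experiment.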